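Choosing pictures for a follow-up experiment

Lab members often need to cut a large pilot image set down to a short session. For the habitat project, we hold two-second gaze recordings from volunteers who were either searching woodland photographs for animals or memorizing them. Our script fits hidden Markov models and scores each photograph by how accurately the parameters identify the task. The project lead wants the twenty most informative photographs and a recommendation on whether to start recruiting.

1. Write down at least ten seeds and rebuild all models under each, holding state number and ordering constant. Random initialization can change both a photograph's score and the significance of the whole set.

2. Cross-validate every photograph in every run, starting with one principal component and learning all preprocessing from training data. Surplus features amplify leakage.

3. Repeat that cross-validation with about 2,000 participant-level label shuffles that respect the design. Balanced tasks should score around 50%, so investigate anything much higher. Shuffling cannot replace step 1, since it never refits the models.

4. Give the lead each run's mean and median accuracy, chance level and p-value before proposing a shortlist. If significance comes and goes, advise that recruitment would rest on a fragile result.

5. Compare the rankings between runs, and never score a photograph by its best seed. Doing so can make chance performance look roughly ten points better. If the top twenty keep changing, the pilot does not support a shortlist.

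6. Confirm any shortlist with new volunteers, because all these runs reuse the same people.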